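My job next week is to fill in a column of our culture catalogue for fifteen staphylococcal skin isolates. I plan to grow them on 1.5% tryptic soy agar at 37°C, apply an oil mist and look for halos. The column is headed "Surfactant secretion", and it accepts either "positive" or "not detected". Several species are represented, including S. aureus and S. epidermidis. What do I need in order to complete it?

Seeing those two species together makes me pause. On this medium, S. aureus can trail S. epidermidis in halo size while having the more active colony extract. If I had to name the most active isolate, I would need to measure extract drops on Parafilm M as well and say which assay favoured it.

But the column takes only two answers, and neither compares one isolate with another. A clear halo shows surfactant secretion whether it is the widest in the collection or the narrowest. Reshuffling the order would leave every positive entry as it was, so the plates are enough.

I'll spot 5 µL of each overnight tryptic soy broth culture, with three independent cultures per isolate. After 24 hours I'll airbrush the plates lightly with mineral oil and take photographs at once. I'll file those with the growth conditions, so that "not detected" is understood to mean that no halo appeared in this test.

I'm booking the airbrush, and every isolate with a clear halo goes in as positive.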